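Have you ever wondered how waiting longer could give you less to see? In mixed stem cell cultures, factors that strongly promote differentiation act within a day. Their cells then multiply slowly and die more often, so a screen harvested days later loses its best performers.

Or take monkey blood cells responding to inactivated virus. To stain their interferon, you must trap it inside by blocking secretion. Block late, and a short burst has already escaped. Both methods can make a vigorous start look like failure, which brings me to your project.

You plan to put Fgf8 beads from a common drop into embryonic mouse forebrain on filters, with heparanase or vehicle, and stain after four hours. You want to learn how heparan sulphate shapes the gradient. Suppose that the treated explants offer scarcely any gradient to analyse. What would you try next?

Your fixation could be that late harvest, and your Fgf8 the interferon that got away. You might decide that stripped tissue admits little protein, when its gradient is really stronger than control at one hour and only later dwindles to almost nothing.

You also have an artificial source to account for. The common drop makes beads equal only at the outset. In heparanase-treated tissue, expect about half their signal to be gone by four hours, though we don't know whether release quickens or stability falls.

Please add one- and two-hour explants, processed side by side. Measure just inside every bead's outer edge, subtracting the blank-bead background. Where the groups' beads match, you can credit gradient differences to the tissue. Where they don't, report the depletion and rely on the earlier, matched times.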